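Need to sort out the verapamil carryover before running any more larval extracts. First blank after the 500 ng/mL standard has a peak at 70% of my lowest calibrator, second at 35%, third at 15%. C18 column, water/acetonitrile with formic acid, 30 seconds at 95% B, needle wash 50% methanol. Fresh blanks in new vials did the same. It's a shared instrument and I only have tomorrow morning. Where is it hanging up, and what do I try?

My best bet is the needle, seat or injection valve. Verapamil is a sticky, lipophilic base that unacidified 50% methanol removes poorly. The column comes next, since 30 seconds is a short wash. The steady decline argues against contaminated solvent.

1. Locate it first. Inject the top standard with the gradient programmed to run twice without another injection. A peak in the second gradient implicates the column. A clean second gradient followed by a dirty injected blank implicates the autosampler.
2. For the autosampler, use equal parts water, acetonitrile, methanol and isopropanol with 0.5% formic acid. Prime thoroughly, wash for 10 to 15 seconds before and after injection, and enable seat backflushing if available.
3. For the column, flush for 20 minutes at 95% B, replace any guard and extend the hold to two minutes. If needed, add two quick cycles between low and high B.
4. Retest with the top standard and three blanks, aiming for no more than 20% of your lowest calibrator in the first.

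If time gets tight, apply both fixes together. Persistent carryover warrants asking the instrument manager about a worn rotor seal or needle seat.

Meanwhile, capping the curve at 100 ng/mL should bring carryover to roughly 14%. Dilute high extracts and follow them with blanks. Make the wash today to save your morning.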